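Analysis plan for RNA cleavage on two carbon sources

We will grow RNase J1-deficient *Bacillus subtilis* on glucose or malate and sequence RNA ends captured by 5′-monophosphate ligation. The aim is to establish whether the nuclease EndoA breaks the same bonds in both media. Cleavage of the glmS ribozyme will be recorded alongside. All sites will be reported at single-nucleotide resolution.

Peak coordinates will not define cuts. In this mutant, ligation misses the 5′-hydroxyls left by EndoA and glmS, and peaks lie two nucleotides downstream. Some EndoA peaks lie farther away, which rules out fixed subtraction.

For each medium, we will locate original ends by end-enriched RNA sequencing (Rend-seq), using 25 seconds of fragmentation and 15–45-nucleotide fragments. Because shifted ends can also appear, we will map upstream 3′ ends by Rend-seq, with T4 polynucleotide kinase dephosphorylation, in cells lacking PNPase, RNase R, RNase PH and YhaM. We will compare only bonds bounded by abutting ends.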